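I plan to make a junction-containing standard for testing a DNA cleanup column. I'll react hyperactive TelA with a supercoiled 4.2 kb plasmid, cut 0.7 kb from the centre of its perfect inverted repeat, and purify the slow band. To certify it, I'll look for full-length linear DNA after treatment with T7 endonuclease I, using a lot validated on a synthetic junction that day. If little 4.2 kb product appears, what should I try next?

Dead enzyme would be the usual suspect, but your same-day validation covers that.

What catches my eye is that success is defined by one product. A product can be scarce because too little was cut or because too much was, and those call for opposite responses. Your 4.2 kb molecule survives only if a long and a short arm stay together. If they don't, you might add more enzyme to no purpose, then discard a good standard.

Hyperactive TelA junctions at perfect inverted repeats yield chiefly individual arms with this nuclease, as if cleaved on all four strands, even after just 3 units for 10 minutes at 30 °C. The explanation remains open, and redesigning the centre to be asymmetric is an unreliable fix.

Your next move should therefore be to look for loss of the slow band and gain of 3.5 kb and a fainter 0.7 kb. Check that these are absent from undigested standard and from digested unreacted linear plasmid. If so, accept that conversion as evidence of junctions, and write the arm sizes into your acceptance criteria.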